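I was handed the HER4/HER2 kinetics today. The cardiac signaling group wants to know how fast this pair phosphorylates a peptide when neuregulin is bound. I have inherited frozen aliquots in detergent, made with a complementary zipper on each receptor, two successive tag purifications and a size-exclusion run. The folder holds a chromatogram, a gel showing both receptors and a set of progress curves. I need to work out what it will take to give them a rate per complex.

The natural first move is to divide the initial slope by total dimer. But that assumes every dimer contains HER2, and neuregulin also makes HER4 pair with itself. The related EGFR/HER2 pair can come through this sort of purification about half homodimer. That estimate is thinly supported and may not transfer, but my gel and chromatogram cannot exclude a second dimer of similar size.

My priority is therefore the HER4:HER2 molar ratio, R, in these very aliquots. I will get it by quantitative mass spectrometry and check any saved fractions for drift across the peak. Provided there are only two species, my heterodimer fraction is f = 2/(R + 1). If R is 3, only half the dimers are the ones I want.

I also need to see how the pairings compete. I will put different fluorescent tags on the receptors and follow them through gel filtration, with and without neuregulin and zippers. I should worry if HER4 dimerizes easily but takes up HER2 only when zipped. Cryo-EM can give me a rough second estimate of f, provided I allow for both dimers and count particles before throwing classes away.

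Can I remove each species in turn? In EGFR/HER2, swapping EGFR's dimerization arm for a flexible linker disrupts the homodimer yet preserves HER2 binding and phosphorylation, while the same swap in HER2 impairs the heterodimer. I cannot assume HER4 behaves alike. I will need to establish selective mutations for this pair and remeasure R in each mutant preparation.

Then I will assay HER4 homodimers under identical conditions. If the species work independently, k_hetero = [k_observed − (1 − f) × k_homo]/f. I will carry the error in f through and compare the answer with a homodimer-deficient preparation, because this is mass balance that I have not seen tested here.

Could I send the raw rate as a minimum for now? No, because faster homodimers would inflate it. I will call it the preparation's activity, with the homodimer share undetermined, and note that even the final number applies to zipped complexes in detergent.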